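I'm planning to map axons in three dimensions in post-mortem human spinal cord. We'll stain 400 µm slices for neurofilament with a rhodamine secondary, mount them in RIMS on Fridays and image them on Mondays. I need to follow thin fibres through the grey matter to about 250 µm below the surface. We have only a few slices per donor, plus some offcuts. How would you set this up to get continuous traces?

Most people would mount in RIMS and then add antibody or laser power until the thin fibres appeared. That leaves one source of weak signal untouched. The iohexol in RIMS itself reduces the fluorescence of xanthene dyes, rhodamine included. You keep more signal with less iohexol, so settle the medium first.

1. Make OPTIClear by dissolving 32 g iohexol, 25 g 2,2′-thiodiethanol and 20 g N-methylglucamine in water, bringing the pH to 7–8 with hydrochloric acid and making up to 100 mL. Its refractive index should be 1.47–1.48.
2. Stain comparable offcuts together and image them in buffer. Save the laser power, gain, pinhole and scan speed for every subsequent test image.
3. Put some through your RIMS protocol. Give the others six hours or more in OPTIClear at 37 °C, and mount them in it.
4. Once they have equilibrated, measure thin-fibre intensity over neighbouring background, just below the surface and at 250 µm.
5. Repeat after a weekend in the medium.

Give Monday's deep measurement the most weight. In immunostained human brain the two media look alike initially, while staining seems to hold up better in OPTIClear after three days. That is a qualitative impression, and it may not carry over to cord. The advantage might also involve more than iohexol content, so don't count on getting it by making a weaker RIMS.

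For the real stacks, expect rhodamine to need more laser power than in buffer, even in OPTIClear. If neither medium leaves the fibres bright enough, try the non-xanthene dye Alexa Fluor 647. It isn't known to escape the effect, so rerun the comparison, and move to an iodine-free medium if it fails too.

Otherwise, commit the donor slices to OPTIClear if Monday's fibres show better signal over background in it, and stay with RIMS if it matches.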